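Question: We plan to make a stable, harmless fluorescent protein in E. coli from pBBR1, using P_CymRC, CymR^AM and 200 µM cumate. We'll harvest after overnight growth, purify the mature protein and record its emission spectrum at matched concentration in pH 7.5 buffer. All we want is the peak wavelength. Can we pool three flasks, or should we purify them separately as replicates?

Best answer: Your expression depends on an evolved, highly sensitive regulator, and those can allow more production before induction. This misleads when a conclusion rests on when protein appeared or how much each dose produced. CymR^AM's S110G and A171V substitutions do increase leak and narrow the titration range on pBBR1, so for such questions you would restore Ser110 and Ala171 in the same cassette.

Some of your protein will probably be made early, but you're measuring a property of the purified molecule at a fixed concentration. Its emission peak is the same whether it was made before or after cumate was added. Keep CymR^AM and induce as planned. Pool the flasks for one spectrum, or purify them separately if you want to report variation between preparations.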